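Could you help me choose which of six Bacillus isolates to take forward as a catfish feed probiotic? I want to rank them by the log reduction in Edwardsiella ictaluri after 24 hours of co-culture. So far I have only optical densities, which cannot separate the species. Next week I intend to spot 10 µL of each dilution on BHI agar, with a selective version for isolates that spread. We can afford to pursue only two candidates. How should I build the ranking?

Your ranking depends most on the counting agar, which should contain bovine liver catalase at 100 U/mL. E. ictaluri can grow as uncountable patches on plain BHI, and catalase restores individual colonies. Peroxide in the agar is the suspected cause. Most Bacillus species make catalase, so your candidates could rescue neighbouring cells on the plate and disguise their own inhibitory effect.

1. Autoclave the agar and cool it to 45–50 °C to protect the enzyme.
2. Divide 100,000 by your catalase's activity in U/mg to get milligrams per litre. A 4,000 U/mg lot requires 25 mg. Dissolve it fresh, filter-sterilize it, mix it in gently, and pour promptly. Refrigerate the plates in darkness.
3. Spot pure E. ictaluri dilutions with and without catalase, because the remedy comes from one strain and neither dose nor mechanism has been examined. Counts should drop about tenfold per step. If supplemented plates show patches followed by nothing, check that the enzyme bubbles in hydrogen peroxide and pour again.
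4. Plate each Bacillus alone to see whether you can distinguish it. For lookalikes or spreaders, use selective agar containing catalase. Measure recovery by dividing the pure E. ictaluri count on it by the count on nonselective catalase agar. Plain BHI is an unsafe reference because it may also lose cells.
5. Grow at least three cultures per condition, including E. ictaluri alone, and spot their tenfold dilutions on the same agar batch.
6. Incubate at 30 °C, inspect after one night and at 48 hours, and use a reading time when counts are stable.
7. Count separate colonies only. CFU/mL equals mean colonies per spot times the dilution factor, divided by 0.01 mL.
8. Subtract each co-culture's mean log10 CFU/mL from the control's. Rank these reductions, and treat differences within the replicate scatter as unresolved.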